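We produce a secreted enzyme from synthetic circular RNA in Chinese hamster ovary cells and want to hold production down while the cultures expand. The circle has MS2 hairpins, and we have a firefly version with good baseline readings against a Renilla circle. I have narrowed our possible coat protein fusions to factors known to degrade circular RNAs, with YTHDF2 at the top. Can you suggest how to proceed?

Your shortlist contains only circle-decay factors, which excludes some very strong repressors. Tethered CNOT7 or DCP1A can cut output about tenfold or more without a cap or tail, whereas YTHDF2 gives under twofold on plasmid-derived circles. Choose by measured repression, since inactive CNOT7 still works and the decapping enzyme DCP2 apparently does not. Deliver CNOT7 and DCP1A fusions as capped, tailed mRNAs with your reporter circles. At 48 hours, divide firefly/Renilla by the ratio obtained with Flag-tagged coat protein. The evidence is narrow, so confirm the effect in hamster cells and on your enzyme.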